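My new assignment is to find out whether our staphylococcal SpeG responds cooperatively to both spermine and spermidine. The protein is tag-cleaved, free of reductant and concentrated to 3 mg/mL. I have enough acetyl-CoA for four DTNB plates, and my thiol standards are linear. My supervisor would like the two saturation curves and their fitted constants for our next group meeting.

Getting down to nanomolar enzyme takes several dilutions, and what I put in those tubes could decide my answer. Polyamine orders an allosteric loop and changes oligomerization, possibly priming SpeG. If I use plain buffer and add enzyme last, I could see spermine cooperativity that primed enzyme lacks, along with an efficiency some thousandfold lower.

Each substrate therefore gets its own stocks. I will dilute to 100 µg/mL in 4 mM polyamine, then to 40× in 0.4 mM, then twentyfold into double-strength test concentrations. That carries 10 µM into the final reactions, which I must count. I will pre-incubate 50 µL per well, using the first plate to find when further waiting stops affecting rates. Only then will I add 50 µL of 2 mM acetyl-CoA, quenching at about 10% consumption.

I will compare free Hill fits against n = 1, expecting spermine to be hyperbolic and spermidine to keep n near 2. Since detergent, temperature and reagent concentrations might also affect the gain, my unprimed controls will match in all of them. The order of addition goes on my slide.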